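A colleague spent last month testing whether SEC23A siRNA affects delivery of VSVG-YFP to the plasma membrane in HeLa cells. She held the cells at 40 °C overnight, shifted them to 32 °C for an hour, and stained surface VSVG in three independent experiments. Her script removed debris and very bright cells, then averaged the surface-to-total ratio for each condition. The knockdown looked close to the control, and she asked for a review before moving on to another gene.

Trimming bright cells and averaging the rest is customary, but it removes the cells most likely to show this defect. SEC23B probably handles modest cargo loads alone, so losing SEC23A matters mainly under heavy load. Expect roughly 10% inhibition in low-to-medium expressers and 30% in high expressers, although the evidence for those sizes is slim. Simply restoring the bright cells to one average would still let the modest majority dilute the effect.

She should recover every healthy, unsaturated, YFP-positive cell, including those without surface stain, and recompute the ratios after background subtraction. Before comparing conditions, she should define high expression as the top fifth of each experiment's controls, divide the rest into low and medium, and use the same boundaries for the knockdown. Each class then gets its own reported R, the knockdown median divided by the control median. The main test is log R against zero in the high class, across experiments.

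If that class has fewer than 50 to 100 cells per condition and experiment, she should image more before dismissing SEC23A.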